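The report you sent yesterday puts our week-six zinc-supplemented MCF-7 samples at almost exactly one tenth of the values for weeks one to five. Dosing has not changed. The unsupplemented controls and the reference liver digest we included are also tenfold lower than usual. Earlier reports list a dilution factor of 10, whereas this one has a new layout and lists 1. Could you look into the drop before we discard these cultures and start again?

Please keep the cultures. This looks like a reporting error at our end, most likely a tenfold dilution left out of the calculation when the layout changed. Nothing happening in your cells could lower the reference liver digest, and the change in listed factor from 10 to 1 matches the drop.

We will check the following, in order:

1. We will compare the preparation record with the report. If the samples were diluted tenfold as usual, the results need multiplying by ten, and we will reissue the report and correct the template.
2. We will compare the uncorrected instrument readings for the liver digest with earlier runs. Similar readings would confirm that only the calculation changed.
3. If those readings are also tenfold lower, we will check for an extra dilution or a calibration error. Should the records leave any doubt, we will rerun the remaining digests against fresh standards.

Meanwhile, continue dosing as normal and retain any spare week-six pellets or digest. You can multiply the values by ten for a provisional look at the trend, but wait for our confirmation before using them in your final analysis. Any other elements and quantification limits on that report may need the same correction. I am sorry for the worry, and thank you for including the reference digest.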